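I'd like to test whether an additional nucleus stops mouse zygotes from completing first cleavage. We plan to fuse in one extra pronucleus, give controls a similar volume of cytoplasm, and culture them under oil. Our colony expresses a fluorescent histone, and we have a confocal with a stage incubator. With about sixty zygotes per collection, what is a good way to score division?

If you choose time-lapse, your measurement will be acting on the cells throughout the event you care about, and one group will already have been perturbed. Perturbed cells can be less able to withstand an assay, so damage from the assay passes for a phenotype. Microbiologists meet this with Congo red, a polysaccharide stain that can inhibit bacteria with weakened envelopes. Those mutants grow thinly and look like poor producers, although the parent gets just as much dye.

Your counterpart to the dye is repeated scanning, and the zygotes with extra chromatin might be the vulnerable strain. You would then overestimate how much the nucleus hinders cleavage. There are hints of this in immature oocytes given extra chromosomes, but in zygotes it remains a possibility to test.

Filming controls identically doesn't protect you against unequal sensitivity, so score both groups without filming. Keep half of each in the incubator and film the rest, matching fusion, medium and timing. Count two-cell embryos in all four groups at one time, then fix them and check that the chromosomes were partitioned. Compare the control-minus-recipient gap with and without imaging across collections, and ascribe to the extra nucleus alone only what persists in the incubator.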